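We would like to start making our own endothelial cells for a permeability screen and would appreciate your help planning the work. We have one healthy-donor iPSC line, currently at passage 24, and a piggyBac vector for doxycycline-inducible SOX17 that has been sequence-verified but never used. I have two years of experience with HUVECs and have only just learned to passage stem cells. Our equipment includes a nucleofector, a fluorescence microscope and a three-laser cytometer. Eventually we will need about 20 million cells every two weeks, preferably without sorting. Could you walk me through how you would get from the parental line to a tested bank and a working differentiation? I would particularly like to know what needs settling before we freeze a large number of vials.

I would freeze the parental line, make a pool, settle its maintenance medium, and prove that it forms a barrier before banking at scale. Allow four to six months. The main uncertainty is SOX17, which also drives endoderm and is less established for this purpose than ETV2, so obtain an ETV2 vector as a fallback.

First, get comfortable with passaging, check mycoplasma and karyotype, and freeze ten parental vials. Passage 24 is fine. Confirm that your vector carries rtTA and a selection marker, and that you have the separate transposase. Nucleofect a million cells with about 2 µg transposon and 0.5 µg transposase plasmid, recovering in 10 µM Y-27632. Select after 48 to 72 hours using a dose from a kill curve, typically 0.5 to 1 µg/mL for puromycin. Freeze a few vials, then stain for SOX17 after 24 hours with and without doxycycline.

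Next, grow the pool in albumin-free E8 for about three passages. SOX17 conversion can be substantially purer from E8 than from mTeSR1, which may spare you enrichment. The reason is unknown and the gain may vary by line, so pilot both media with identical induction and harvest days, and bank in the better one.

For the pilot, seed 15,000 to 40,000 cells/cm², then induce directly in Advanced DMEM/F12 with GlutaMAX and ascorbic acid. Compare 0, 0.5 and 1 µg/mL doxycycline for at least four to five days. On day 2, replate at lower density and add 25 to 50 ng/mL FGF2 until harvest. Both steps matter, and VEGF cannot replace FGF2. Measure CD31, CD34 and CD144 on days 5 to 8, and stain for FOXA2 to detect endoderm. If induction is patchy, pick six to twelve clones. If it is uniform but conversion stays poor in both media, switch to ETV2, with two days of 6 µM CHIR99021 followed by doxycycline and 50 ng/mL VEGF. CD31 beads can rescue moderate purity without a sorter. Expand in EGM-2 with SB431542.

Before the large freeze, require three independent runs giving about 90% CD31/CD144 double-positive cells, stable identity after doxycycline withdrawal, and continuous VE-cadherin junctions. Run your actual permeability assay beside HUVECs, checking for low dextran leakage and a reproducible thrombin response. Also confirm that inducibility survives thawing and ten passages, since silencing is common.

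Then bank about 20 master and 50 working vials, repeating karyotype, mycoplasma, identity and pluripotency checks. Size production from your pilot yield per cm², aiming for 30 million cells per run, and freeze differentiated lots so that each screen uses one batch.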